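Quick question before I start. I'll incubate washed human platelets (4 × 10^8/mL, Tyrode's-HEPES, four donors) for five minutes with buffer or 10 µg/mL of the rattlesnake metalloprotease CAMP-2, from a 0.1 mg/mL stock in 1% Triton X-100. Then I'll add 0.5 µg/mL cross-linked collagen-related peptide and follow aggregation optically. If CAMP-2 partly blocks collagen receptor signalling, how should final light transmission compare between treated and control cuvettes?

Reaching 10 µg/mL from a 0.1 mg/mL stock is a tenfold dilution, so treated cuvettes will contain 0.1% Triton X-100. That is about 1.6 mM, against a critical micelle concentration of roughly 0.2–0.3 mM. The platelets supply only roughly 0.1–0.3 mM membrane lipid, far too little to absorb the detergent harmlessly. Lysis should take seconds, well within the five-minute incubation.

CAMP-2 itself might damage platelets, but at under roughly 0.5 µM, a protease is more likely to cleave surface proteins than dissolve membranes. Any such damage would be negligible beside the detergent's.

Partial inhibition of intact platelets would give lower final transmission than the control. Here, the treated suspension will instead clear before agonist is added, ending near the buffer blank, with transmission as high as or higher than the aggregated control. If the baseline is reset after incubation, the flat trace could masquerade as complete inhibition. Neither reading reports on collagen signalling, and a Triton-matched control would simply lyse too. Remove the detergent with adsorbent beads or chromatography, since it dialyses poorly, and confirm that the enzyme remains active. Then use an identically processed vehicle and check lactate dehydrogenase release.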